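I could easily have read poppy seedlings that keep growing in the immune trigger flg22 as insensitive to it. Yet their growth does slow once the sucrose customary for Arabidopsis is omitted. Sugar possibly covers the cost of defence.

The photocatalyst deazaflavin gets similarly misjudged in the DMSO-rich solvent that dissolves its iridium competitors. Under light it oxidises DMSO and breaks down sooner, whereas in aqueous buffer it works fast. Both are being assessed on another candidate's terms.

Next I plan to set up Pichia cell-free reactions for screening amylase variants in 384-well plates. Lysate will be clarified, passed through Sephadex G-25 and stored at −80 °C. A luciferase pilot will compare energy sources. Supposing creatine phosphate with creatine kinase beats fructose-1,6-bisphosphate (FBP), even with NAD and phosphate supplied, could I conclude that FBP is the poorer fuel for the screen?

I too have an inherited condition that may suit only one contestant and depress the other's score. The column is my sucrose or DMSO. FBP is my poppy or deazaflavin, since it depends on native glycolysis, which desalting probably depletes of small molecules. Creatine phosphate brings its own enzyme. I could conclude only that FBP loses in filtered lysate.

Unlike those cases, this one has no identified ingredient to adjust. NAD and phosphate don't seem to repair the loss, and NAD can depress yield in crude lysate. Before dropping FBP, I'll make lysate with no column or dialysis and repeat both reactions, starting at 20 mM with 35% lysate. Limited Pichia evidence suggests that FBP could then win about twofold.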